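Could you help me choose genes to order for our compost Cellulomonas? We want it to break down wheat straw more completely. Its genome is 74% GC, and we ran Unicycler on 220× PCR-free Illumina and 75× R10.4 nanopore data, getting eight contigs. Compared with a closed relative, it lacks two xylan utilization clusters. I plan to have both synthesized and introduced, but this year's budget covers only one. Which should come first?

Hold the order until you know that your strain needs either cluster. Unicycler starts from an Illumina graph, and sequence poorly represented there can stay out of the result despite plentiful long reads. Eight contigs and a PCR-free library do not rule this out. Above 70% GC, omissions can pass a tenth of the genome, so you might buy genes you already own. Support for that figure is limited, and experience varies among groups, with nearly complete hybrids at 30–68% GC. This plan will settle your case.

1. Assemble the nanopore reads by themselves, for example in Canu. This matters most. Try several subsampled depths to confirm that size and contiguity have stopped improving.
2. Decide on polishing. At your R10.4 depth, short reads should add little. Older chemistry would need Pilon or similar, and frameshifts would remain doubtful wherever short reads did not map uniquely.
3. Align the result to your Unicycler contigs. Discount contamination and duplicated ends, then compute (long-read length − hybrid length) / hybrid length. Suspect library bias where recovered regions have normal long-read depth but few Illumina reads.
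4. Annotate both assemblies and locate the xylan clusters by nucleotide alignment, which tolerates frameshifts. Mark split clusters and those at contig edges before tallying. Keep the hybrid, as it may hold a small plasmid that the other lacks.
5. Map raw nanopore reads to the closed relative. A cluster covered throughout is present. One without specific coverage is probably missing, especially if reads join its flanks.
6. Record "absent" only when the long-read assembly and raw reads concur. Otherwise, record "not detected in this assembly" and give the method.

If only one cluster is absent, that is your candidate. If both are present, examine their expression before buying anything. If both are absent, prioritize by the activity your straw digestion lacks.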